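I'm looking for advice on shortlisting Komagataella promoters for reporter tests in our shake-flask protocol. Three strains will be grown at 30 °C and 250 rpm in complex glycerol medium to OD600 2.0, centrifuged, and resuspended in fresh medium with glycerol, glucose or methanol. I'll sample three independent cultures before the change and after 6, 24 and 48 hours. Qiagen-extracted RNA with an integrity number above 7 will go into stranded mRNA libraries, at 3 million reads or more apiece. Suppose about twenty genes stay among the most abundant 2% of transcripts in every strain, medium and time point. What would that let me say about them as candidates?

You could call them good candidates for strong, constitutive promoters under your shake-flask conditions, and all twenty would merit reporter testing.

With roughly 5,000 genes, the top 2% is about a hundred transcripts. At 3 million reads, each should receive thousands of counts, so sampling noise is negligible. Staying in that group across three strains, three carbon sources and two days is persuasive consistency, although levels can still vary severalfold within it.

Could the result be peculiar to changing medium at OD600 2.0? That would require the starting density to keep these genes high through 48 hours in which density and nutrient supply change greatly, which is unlikely. Your reporter tests will also use the same protocol, so this is the relevant starting point.

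Rank the genes by abundance and steadiness, clone up to about 1 kb upstream of each, and compare single-copy reporters at one locus against the GAP promoter. That will show how much of each transcript's abundance comes from promoter strength, as opposed to mRNA stability.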